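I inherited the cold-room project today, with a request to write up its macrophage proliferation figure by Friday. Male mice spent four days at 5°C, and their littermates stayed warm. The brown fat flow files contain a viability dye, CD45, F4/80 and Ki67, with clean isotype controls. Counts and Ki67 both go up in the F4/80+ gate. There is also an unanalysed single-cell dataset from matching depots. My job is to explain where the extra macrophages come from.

Before asking about origin, I need to know whose Ki67 this is. Monocyte-derived dendritic cells expand in cold brown fat and express F4/80, so my two rising measurements could reflect different cells. The isotypes cannot help, since that staining is real. Monocyte fate mapping would label both lineages.

I will start by plotting Adgre1 beside Mki67, Top2a and Birc5. I need separate clusters for monocyte-derived dendritic cells (Cd209a, Itgam), type 1 dendritic cells (high Irf8), resident macrophages (Folr2, Mrc1) and lipid-handling macrophages (Trem2, Gpnmb). Then I can tabulate each cluster's size and cycling fraction by temperature.

I expect mostly dendritic cell cycling, with macrophages arriving by recruitment. That expectation rests on narrow transcript evidence, and recruitment has not been traced. I will request a two-hour EdU pulse with CD64, MerTK, CD11c and MHCII staining to see whether macrophages themselves label more.

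Friday's legend will say "F4/80+ myeloid cells" for both measurements and name dendritic cells as likely contributors. I will not offer the Ki67 rise as the explanation for macrophage expansion.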